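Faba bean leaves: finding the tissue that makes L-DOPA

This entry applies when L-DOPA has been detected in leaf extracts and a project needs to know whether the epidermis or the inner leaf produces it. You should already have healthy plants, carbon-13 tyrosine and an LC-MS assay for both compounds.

Incubating peels alone could wrongly exclude the epidermis, which in lupin can lose nearly all its alkaloids within hours. Beans may differ, so check by assaying fresh and soaked peels.

1. Feed intact detached leaves through the petiole to avoid such losses.
2. Harvest repeatedly over 24 hours, peeling just before freezing, because products can spread.
3. Compare labeled L-DOPA abundance and percent labeling, since sources usually lead in both.
4. Measure labeled tyrosine, because uneven delivery can create a lead.
5. Image early sections by mass spectrometry, because feeding alone leaves import possible.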